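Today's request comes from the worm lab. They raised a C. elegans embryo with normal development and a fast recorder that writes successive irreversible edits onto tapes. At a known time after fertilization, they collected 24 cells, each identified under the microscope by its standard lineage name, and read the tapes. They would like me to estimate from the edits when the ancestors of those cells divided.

Can I hold one tree fixed and just date it with an editing model? I'd avoid that if the tree came from UPGMA on these same tapes. Cells put in the wrong clade can leave their supposed ancestors with hardly any shared leading edits, which may be why such fits bunch divisions early and exaggerate growth. In that case I'd infer the shape along with the times, or just rescale the clustering tree.

But these cells have lineage names, and the C. elegans lineage is invariant. The names give me the branching order without using a single edit, so clustering has no chance to misplace anything.

I'll go ahead, then. I'll write out the standard lineage for the 24 cells, fix that topology in SciPhy, and set the origin to the embryo's age at collection. I'll fit node times with per-tape editing rates and unequal insertion probabilities, check convergence, and send back dates with intervals. I'll note that the dates assume steady editing, and that branches with few edits will be loosely timed.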